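Dear colleague,

A hasty reader of recordings from hyperexcitable fly synapses would decide that each vesicle of transmitter has an unusually large effect. Yet the spontaneous signals probably come from several vesicles released together. Using them as the unit makes the number released by a nerve impulse come out too low.

Purified gene delivery vectors set a similar trap. Light scattering can report particles several times the expected size because they cluster, probably through envelope sugars, and adding serum can disperse them. In both cases, a bundle is measured as though it were one of its members.

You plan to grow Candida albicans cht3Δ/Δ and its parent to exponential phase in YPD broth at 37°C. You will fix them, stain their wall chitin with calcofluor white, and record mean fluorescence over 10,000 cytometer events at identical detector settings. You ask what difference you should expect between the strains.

Expect the mutant to look brighter than its cells really are. Its daughters stay attached in YPD, so each event can be a bundle, like the synaptic signal or the vector cluster. Broth-grown mutants do bind modestly more dye, about a quarter more in exponential phase, but chains would exaggerate this and suggest a great excess of chitin.

Unlike the vectors, these cells never came apart in the first place, and even sonication may not free them. Change how they grow. The defect occurs in YPD at 30°C too, but hasn't been evident on nutrient-poor Winge agar at 30°C. Grow both strains there for 24 hours, restreak for 14 hours, and harvest directly into PBS. The wall difference may not carry over to plates, so report the medium, and use microscopy of individual cells if broth itself interests you. For the plate-grown suspensions, verify separation by eye, then gate singlets and confirm similar singlet fractions.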